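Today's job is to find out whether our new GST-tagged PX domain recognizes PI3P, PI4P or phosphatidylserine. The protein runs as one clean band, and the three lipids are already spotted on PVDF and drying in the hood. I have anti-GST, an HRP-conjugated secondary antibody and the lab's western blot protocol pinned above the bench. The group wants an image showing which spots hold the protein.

The western protocol would have me block first, but with spotted lipids that can fade or erase a true signal, perhaps because the blocker covers their tiny head groups. I will therefore block and bind in a single step. I will make fresh 3% BSA in PBS with 0.1% Tween 20, mix in the PX domain at 1–5 µg/mL, and lay the dry membrane straight in it for 1.5 hours of rocking before washes and antibodies. The evidence is thin, so a pre-blocked duplicate, given equal protein time and the same exposure, will show whether order matters here.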